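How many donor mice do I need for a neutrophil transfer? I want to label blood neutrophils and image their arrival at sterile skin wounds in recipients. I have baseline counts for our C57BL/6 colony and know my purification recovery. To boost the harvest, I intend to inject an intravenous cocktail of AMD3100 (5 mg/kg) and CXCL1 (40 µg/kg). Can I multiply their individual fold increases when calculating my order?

That cocktail could kill your donors before harvest, even ordinary wild-types. Give AMD3100 on its own and hold the CXCL1 for 20 minutes. Spaced that way, these doses have caused no apparent harm.

Multiplying also overestimates yield. Expect approximate additivity, around 10- to 14-fold, which at most roughly doubles either drug alone. Calculate donors as cells needed ÷ (baseline concentration × 10 × blood volume × recovery).

The toxicity evidence is sparse, with mixed results among labs. Before ordering, test staggered dosing in a few mice under constant watch, with agreed humane endpoints.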